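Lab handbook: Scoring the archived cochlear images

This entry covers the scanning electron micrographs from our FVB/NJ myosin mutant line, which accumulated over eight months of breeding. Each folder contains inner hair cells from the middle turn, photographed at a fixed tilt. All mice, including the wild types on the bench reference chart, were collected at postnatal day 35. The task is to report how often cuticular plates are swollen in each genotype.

Scoring against a young chart is routine, but it can overcount damage from about four months, when normal FVB/NJ plates may enlarge and form knobs. Such animals need same-age controls and sections showing the plate's interior. Ours were all collected at day 35, so score normally.

1. Hide the genotypes, so that expectations cannot guide you.
2. Mark swelling against the chart, because it matches these mice in age and background.
3. Divide swollen plates by plates examined for each mouse, because cells from one animal are not independent.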